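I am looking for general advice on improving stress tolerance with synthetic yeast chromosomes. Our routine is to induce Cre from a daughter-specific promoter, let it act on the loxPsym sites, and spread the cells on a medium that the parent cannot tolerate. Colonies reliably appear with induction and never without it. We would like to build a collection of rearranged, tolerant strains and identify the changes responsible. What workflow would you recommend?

Your daughter-specific promoter leaves mother cells largely untouched, so even an induced culture contains cells that never recombined. They, and any Cre mutants, gain ground while recombining cells die or slow down. An uninduced plate cannot measure this background. Unrearranged colonies can appear only after induction, for reasons still unexplained, and may outnumber the ones you want. Few conditions have been examined, so verify the proportion in yours.

Build the workflow around selecting for Cre activity along with tolerance, then checking the DNA.

1. Give the parent a heritable reporter. Arrange URA3 and LEU2 convergently, with their start codons removed, inside a pair of oppositely oriented wild-type loxP sites. Drive the cassette from one external promoter and start codon. Inversion exchanges Ura+ for Leu+, without cross-reaction with loxPsym.

2. Calibrate induction by counting switched and viable cells at intervals. As a loose guide, expect around one percent switching without inducer and only about a third after a full day. Your strain may differ.

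3. Apply both selections on the same plate. Leave out leucine and use the mildest stress that prevents parental colonies. Accept a small yield, because you are removing the escapers.

4. Confirm the enrichment, which is not guaranteed for every colony. Assay random isolates with primers flanking loxPsym sites, as inversions may dominate. Sequence a subset of negatives and review split reads and coverage. If p is the PCR-positive fraction and q the rearranged fraction of sequenced negatives, the total is p + (1 − p)q. State counts and uncertainty. Assess older isolates separately in the same way, labeling untested ones as candidates.

5. Find the responsible changes by crossing to wild type and following which synthetic PCR tags travel with tolerance. Compare junctions among independent isolates and recreate the suspects in the parent. Assay adjacent genes, since an inversion can reduce expression merely by removing a 3′ untranslated region.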